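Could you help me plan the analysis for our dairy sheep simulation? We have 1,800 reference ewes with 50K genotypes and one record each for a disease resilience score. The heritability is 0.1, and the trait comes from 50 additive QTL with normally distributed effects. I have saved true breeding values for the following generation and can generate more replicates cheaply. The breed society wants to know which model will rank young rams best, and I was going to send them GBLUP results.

Fifty QTL do not share the variance equally. Each contributes 2p(1−p)a², where p is allele frequency and a is its effect, so a handful usually carry much of it. Trees can concentrate on nearby markers, while GBLUP assigns all markers the same prior variance. A tuned random forest can therefore beat GBLUP on your additive trait, and having only 1,800 ewes at low heritability improves its chances.

Build nested sets of 50, 100 and 5,000 QTL, crossed with two reference sizes and heritabilities of 0.1 and 0.5. Tune on a separate replicate, then fit both models to the same 20 replicates. Correlate predictions with the young rams' true breeding values, and report mean paired differences with standard errors. Also regress true on predicted values, since forest predictions tend to be too compressed.

Tell the society that the ranking depends mainly on QTL number. Expect a modest forest lead at 50 that is gone by about 100, with GBLUP's accuracy hardly moving. That boundary rests on one simulation design, so let your own runs locate it.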